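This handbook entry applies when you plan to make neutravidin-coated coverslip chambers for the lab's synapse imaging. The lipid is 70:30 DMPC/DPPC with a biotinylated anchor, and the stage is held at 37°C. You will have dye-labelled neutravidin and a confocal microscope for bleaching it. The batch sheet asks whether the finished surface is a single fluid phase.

1. Coat DMPC alongside, matching glass, anchor fraction and loading, to provide a fluid benchmark.
2. Bleach replicates at 37°C and compare diffusion coefficients as well as mobile fractions, because neutravidin on 70:30 recovers fully yet moves more slowly.
3. Take atomic force micrographs at 37°C before and after coating, because smooth lipid can gain nanoscale features. These remain unidentified, and the evidence is limited to a wafer, so check your coverslips.
4. Record any mobility deficit beyond replicate scatter. Sign off uniformity only when the coated scans show it.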